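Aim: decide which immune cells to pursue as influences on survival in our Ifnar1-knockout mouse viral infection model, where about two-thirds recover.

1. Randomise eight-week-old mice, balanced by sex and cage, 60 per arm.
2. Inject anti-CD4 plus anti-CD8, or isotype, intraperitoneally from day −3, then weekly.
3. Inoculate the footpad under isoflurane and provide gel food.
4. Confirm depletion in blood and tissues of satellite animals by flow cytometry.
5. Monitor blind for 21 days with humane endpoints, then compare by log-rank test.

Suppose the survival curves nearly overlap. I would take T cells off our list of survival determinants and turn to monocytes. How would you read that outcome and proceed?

With 60 mice per arm and a third dying, we expect about 20 deaths in each. Overlapping curves would leave roughly 17 percentage points of uncertainty either way in the survival difference. That argues against a large net effect of depletion, which is reasonable resolution for setting priorities.

Could the antibodies act too slowly or run out? Depletion takes a few days and generally outlasts a week, so the schedule should cover the infection, and the satellite tissues would reveal substantial escape. Could mice die before T cells matter? Effector responses take roughly five to eight days, so very early deaths would leave them little opportunity. That would be a valid reason to look at innate cells, though, and the curves will show the timing.

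The harder problem is that we are removing two populations that can pull in opposite directions, though labs have had mixed results on whether combined depletion masks their separate effects. Without type I interferon signalling, virus can spread widely. CD4 help for antibody may then save animals, while CD8 attack on heavily infected tissue may kill them. As an illustration, if losing protection adds ten deaths and losing immune injury prevents ten, we still count 20, although T cells changed the fate of a third of the arm. With intermediate mortality, there is room to move both ways, and the cancellation need only be approximate to disappear within our uncertainty. Flow cytometry would show excellent depletion in either case.

We should therefore read the overlap as no large net effect of combined depletion over 21 days. I am confident it cannot exclude T cells, though much less sure that cancellation is actually occurring. Before crossing them off, we should make one change, adding CD4-only and CD8-only depletion arms alongside the existing two. If either shifts survival, we pursue that subset. If both also track the isotype curve, turning to monocytes is reasonable.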